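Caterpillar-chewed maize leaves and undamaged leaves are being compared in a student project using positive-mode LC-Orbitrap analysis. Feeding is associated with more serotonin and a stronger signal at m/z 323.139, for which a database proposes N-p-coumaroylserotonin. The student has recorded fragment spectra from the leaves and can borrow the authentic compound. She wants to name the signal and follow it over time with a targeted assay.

**1. Does the accompanying serotonin justify the name?**

No. In beer from infected barley malt, an isomer can rise with serotonin and even fragment similarly. Maize could contain either compound.

**2. Which observation separates them?**

The leaf's acyl fragment does. Coumaroyl appears at 147.044. Cinnamoyl appears at 131.049, leaving the extra oxygen on the amine half.

**3. How should she choose her transition?**

She should use the acyl ion from the leaves, since the standard's could miss her compound. If coinjected standard elutes separately and gives a different acyl ion, she should drop the name and optimize on extract.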